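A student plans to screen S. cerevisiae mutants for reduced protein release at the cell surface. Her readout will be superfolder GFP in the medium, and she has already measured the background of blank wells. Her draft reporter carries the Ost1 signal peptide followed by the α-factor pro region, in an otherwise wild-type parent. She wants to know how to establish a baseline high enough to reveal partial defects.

Rebuild the reporter as a direct, cleavable Ost1–GFP fusion, without the pro region, Kex2 site or spacer, before setting any baseline.

**1. Why would the draft weaken the screen?**

It should put the parent's signal nearer background. The pro region mostly helps this GFP enter the endoplasmic reticulum posttranslationally, and Ost1 already delivers it during translation. Although the hybrid exits that compartment sooner, more is lost to the vacuole through Vps10.

**2. How can she tell how much vacuolar sorting lowers her baseline?**

She should immunoblot cells and medium from single-copy integrants with and without functional Vps10. If secretion rises F-fold with synthesis unchanged, the lost share is roughly 1 − 1/F. Even the direct fusion may lose over half.

**3. Can she take the leader ranking for granted?**

No, because findings vary among laboratories. She should first compare Ost1, the hybrid and the complete α-factor leader for yield and processing, and repeat this for any other cargo, including mRuby2. The host matters too, since Pichia pastoris secretes this GFP well with the hybrid.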